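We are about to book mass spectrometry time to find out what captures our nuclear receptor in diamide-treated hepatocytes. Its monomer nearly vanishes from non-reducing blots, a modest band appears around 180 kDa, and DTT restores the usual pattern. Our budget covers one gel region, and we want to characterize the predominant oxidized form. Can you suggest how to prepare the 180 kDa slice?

Locate the receptor before choosing your slice. Most could remain at monomer size, invisible to your antibody until reduced. That possibility rests on limited evidence, so test it with a diagonal gel. Block thiols before lysis, separate without reductant, then reduce the excised lane (initially 500 mM DTT, 65 °C, 15 minutes). Run it across a second gel and blot. At monomer height, compare the diagonal spot, D, with spots released from larger species, C. Approximately C/(C + D) was complexed. If D dominates, spend your budget on the monomer region.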